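When you test Pseudomonas aeruginosa culture filtrates for the protease loss caused by a lasR mutation, the "total protease" assay on hide powder azure (Hide-Remazol Brilliant Blue) misses the loss in some clinical strain backgrounds. In those same mutants, casein and elastin degradation fall by about two-thirds or more relative to the parent. Hide does detect the loss in other clinical backgrounds and in the reference strain PA14, so one working parent and mutant pair does not validate it for your collection. Relying on hide alone risks overlooking deficient isolates.

Why hide misses the loss is unknown. Whatever the cause, use casein or elastin. Each reveals losses that hide misses, and it isn't established that running both beats either alone. Casein clearing reflects several enzymes, including AprA, LasB and protease IV, whereas elastin degradation mainly reflects LasB, so report the activity by its substrate.

A workable procedure is as follows.

1. Grow cultures for 24 hours at 37°C with shaking in synthetic cystic fibrosis medium. Dilute the filtrates with medium to normalize for harvest OD600, and thaw each aliquot only once.
2. Include known parent and lasR mutant pairs, in your own strain backgrounds where possible. Filtrate heated at 95°C for 10 minutes serves as an inactive control.
3. For casein, spot 30 µL of filtrate on a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, record the clearing diameter minus 6 mm.
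4. For elastin, follow an established Elastin-Congo Red protocol.
5. Compare each mutant with its parent, using dilutions of wild-type filtrate to check that readings respond to a drop in activity.

The hide failure is known for engineered mutants of early cystic fibrosis isolates, grown as above and assayed by one protocol. How the assays compare under other culture or assay conditions, for natural or partial-function lasR variants, or for isolates without a parent strain isn't established. Whatever your setup, before relying on hide, run your known pairs on both hide and milk agar, adding elastin if available. If hide shows the loss that the other assays show, it is adequate for those backgrounds and conditions. Don't extend that result to other isolates, even from the same kind of infection.

Otherwise, judge protease loss by casein or elastin, and do not let an unchanged hide reading overrule a loss on those substrates.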